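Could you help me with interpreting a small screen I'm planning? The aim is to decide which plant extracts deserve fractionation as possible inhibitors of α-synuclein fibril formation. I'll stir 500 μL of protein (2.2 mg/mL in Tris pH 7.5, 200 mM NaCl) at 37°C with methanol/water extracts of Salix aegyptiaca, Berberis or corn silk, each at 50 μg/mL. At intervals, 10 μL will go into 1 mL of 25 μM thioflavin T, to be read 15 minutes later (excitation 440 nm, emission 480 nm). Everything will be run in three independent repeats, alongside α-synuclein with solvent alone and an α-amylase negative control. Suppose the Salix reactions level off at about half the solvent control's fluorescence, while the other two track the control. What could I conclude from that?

Thioflavin T reports dye bound to amyloid, so unchanged fibril formation could give half the signal if the extract absorbed the light or kept dye from fluorescing on the fibrils.

Absorption is easily sized up. The roughly hundredfold dilution leaves 0.5 μg/mL extract in the cuvette. Halving the signal requires an added absorbance of about 0.3 along the combined light paths, whereas even a strongly coloured extract would contribute roughly 0.01 or less. That explanation fails.

Competition deserves more thought, because tightly bound polyphenols could travel with the fibrils. Assuming molecular masses of 300 to 500, the entire extract amounts to roughly 1 to 2 μM in the cuvette, against 25 μM dye and 1.5 μM protein. Any one constituent will be a fraction of that, and reversible binders have 15 minutes to exchange with excess dye. Halving the signal would require a fairly abundant, unusually persistent binder. This is possible but less likely than an effect on aggregation. Adding extract to finished fibrils at 50 μg/mL and then diluting as usual would check for direct masking, which the α-amylase control does not address.

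The reasonable conclusion is that Salix reduces formation of thioflavin-positive fibrils and deserves fractionation, while Berberis and corn silk show no activity at this dose. The halved plateau need not mean exactly half the fibril mass, so active fractions should be followed up by pelleting and measuring the remaining soluble protein.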